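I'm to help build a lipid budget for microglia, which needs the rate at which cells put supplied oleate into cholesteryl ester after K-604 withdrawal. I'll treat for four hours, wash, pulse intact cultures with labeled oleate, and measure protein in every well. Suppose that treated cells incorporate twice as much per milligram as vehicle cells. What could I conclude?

Unequal cell numbers are the obvious objection, but the protein measurement covers that. More interesting is that the drug can influence the signal by a second route, which often confounds an assay. Oxidants, for example, can mask bacterial promoter induction, probably by compromising the enzyme that reports it. Here, cholesterol banked during ACAT inhibition fuels a burst after washout, which would exaggerate enzyme recovery.

That error requires me to use flux as a proxy for active enzyme. The budget asks for flux itself, and ester made from accumulated cholesterol belongs in it. I'll run the intact-cell pulse as planned. A reproducible doubling would mean that these cells put supplied oleate into cholesteryl ester twice as fast during that interval, and I'd enter that rate.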